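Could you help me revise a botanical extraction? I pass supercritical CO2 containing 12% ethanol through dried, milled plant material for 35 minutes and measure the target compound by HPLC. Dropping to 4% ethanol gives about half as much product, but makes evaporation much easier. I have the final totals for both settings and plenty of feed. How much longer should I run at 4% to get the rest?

A time calculated from those totals could promise product that never arrives, because less ethanol may lower the plateau itself. Reports are mixed: some weaker conditions stall, while others nearly catch up. Check yours by collecting timed fractions at both settings for at least 70 minutes. Fit cumulative yield per gram to Y = A × (1 − exp(−kF)), where F is solvent used per gram, with separate plateaus A and rate constants k. If the 4% curve is already flattening at 35 minutes, doubling lifts your half to only about 55%. Otherwise, let its measured late gain set the duration.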